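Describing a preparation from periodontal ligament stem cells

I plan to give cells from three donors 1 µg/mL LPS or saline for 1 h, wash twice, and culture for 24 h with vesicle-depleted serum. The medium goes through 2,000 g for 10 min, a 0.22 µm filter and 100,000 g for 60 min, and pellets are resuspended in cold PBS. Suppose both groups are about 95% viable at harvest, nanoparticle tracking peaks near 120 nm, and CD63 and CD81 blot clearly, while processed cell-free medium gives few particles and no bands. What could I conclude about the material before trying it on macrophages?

Let's start with what this spin sequence was built for, which is medium collected over intact cultured cells. It separates by size and density, so it relies on most small membrane particles having been released by living cells, and on the medium contributing few of its own. Tissue homogenates and dying cultures break the first assumption, because torn internal membranes reseal into vesicles that pass the filter and pellet.

Could we have that problem here? We have adherent cells, a short stimulus, no disruption step and about 95% viability in both groups. The 2,000 g spin removes cells and large debris before filtration could shear them. A few dead cells will contribute something, but for fragments to dominate we would expect substantial death or rough handling, and nothing suggests either. The 120 nm peak alone wouldn't exclude debris, but together with healthy cultures and clear CD63 and CD81, it fits released vesicles well. A calnexin blot beside cell lysate would document purity, though I wouldn't expect it to change the description. The nearly empty processed medium also tells us that serum is not supplying most of the particles or the bands.

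We should separately consider LPS, which sticks to cells and membranes and can pellet with vesicles. Traces would hardly alter these measurements, so they don't threaten the identification, but they could be enough to stimulate macrophages.

So we can conclude that both groups yield a cell-derived preparation enriched in small extracellular vesicles carrying CD63 and CD81, suitable to take forward. We wouldn't call them pure exosomes, since these measurements don't establish endosomal origin, or claim that the two groups carry the same cargo. For the macrophage work, we would match particle doses, measure endotoxin and include an LPS-neutralisation control before attributing any difference to the vesicles.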